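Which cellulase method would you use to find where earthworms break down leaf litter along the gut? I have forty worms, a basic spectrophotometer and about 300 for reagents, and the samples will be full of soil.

I'd use carboxymethylcellulose (CMC) with the DNS reducing-sugar assay, which fits your budget and copes with soil if properly blanked.

1. Dissect litter-fed worms into crop plus gizzard and three intestinal lengths, pooling four worms per replicate and keeping eight for practice.
2. Slit each region and rinse out its contents with five volumes of cold pH 6 phosphate buffer. Homogenize contents and wall separately in buffer, then spin or settle.
3. Incubate equal volumes of extract and 1% CMC for two hours at 25°C, checking linearity first.
4. Add DNS, boil for five minutes, clarify and read at 540 nm against glucose.

Give every extract a time-zero blank for humic color, and assay the bedding too, since soil has its own cellulase. Report activity per gram and per region. Compare regions by their contents, since wall enzymes may never touch the litter. The wall readings will show whether that matters in your worms. If readings are faint, switch to the more sensitive PAHBAH reagent.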